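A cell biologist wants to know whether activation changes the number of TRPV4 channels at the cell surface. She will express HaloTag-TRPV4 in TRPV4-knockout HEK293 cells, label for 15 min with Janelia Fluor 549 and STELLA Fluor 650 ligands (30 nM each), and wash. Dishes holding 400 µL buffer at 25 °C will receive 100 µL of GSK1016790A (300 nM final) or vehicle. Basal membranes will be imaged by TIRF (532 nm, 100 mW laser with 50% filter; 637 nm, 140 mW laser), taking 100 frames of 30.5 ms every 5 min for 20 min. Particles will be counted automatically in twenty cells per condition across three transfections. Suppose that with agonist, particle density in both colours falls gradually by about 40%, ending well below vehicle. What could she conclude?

HaloTag binds its ligand covalently, so labelling and washing marks a fixed pool of TRPV4, with each subunit carrying at most one dye. TIRF excites only roughly the first 100–200 nm above the glass. A spot therefore drops out of the count when it leaves the basal membrane region, merges with another spot or goes dark.

Could bleaching explain the fall? Five recordings of about three seconds give roughly 15 seconds of illumination, which could bleach some dye at single-molecule intensities. However, vehicle cells carry the same dyes and receive the same light. The agonist would have to accelerate bleaching of both dyes substantially to create the gap, and there is no good reason to expect that. Likewise, adding 100 µL might briefly disturb a mechanically responsive channel, but the vehicle dishes receive the same addition. Neither effect explains why agonist-treated cells end well below vehicle.

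She can conclude that activation progressively reduces the density of TRPV4 particles at the basal cell surface. She should normalize each cell to its starting density and report the decline relative to vehicle, since the raw 40% includes any shared bleaching. The three transfections are the independent replicates, with cells nested within them.

The result supports a loss of labelled channels from the surface, on a timescale that fits agonist-induced endocytosis. To translate particles into channel numbers, she can read spot brightness from the same movies. Fewer spots with brightness matching the vehicle control indicate that channels have left, whereas brighter spots mean that some of the fall reflects channels gathering into clusters.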